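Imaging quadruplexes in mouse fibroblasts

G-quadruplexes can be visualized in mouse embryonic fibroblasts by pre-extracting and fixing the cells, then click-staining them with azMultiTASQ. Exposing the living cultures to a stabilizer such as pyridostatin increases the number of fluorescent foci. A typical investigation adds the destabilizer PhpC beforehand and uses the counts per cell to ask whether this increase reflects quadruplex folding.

PhpC alone can increase counts under this protocol, especially in the cytoplasm, so comparing the double treatment with the stabilizer alone may miss suppression. The effect is sparsely documented and must be checked in fibroblasts. Measure mean counts per compartment for vehicle (V), stabilizer (L), PhpC (P) and both (PL). Suppression is indicated when L/V clearly exceeds one and R = (PL/P)/(L/V) falls below one, with log R tested across independent experiments. Because higher baselines shrink ratios, PL − P must also be less than L − V, with counts unsaturated.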